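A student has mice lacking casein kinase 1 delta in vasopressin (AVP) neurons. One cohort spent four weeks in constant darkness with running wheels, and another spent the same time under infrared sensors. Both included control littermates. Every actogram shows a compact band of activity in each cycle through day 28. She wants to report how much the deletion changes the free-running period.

**1. How do these records arise, and when can they mislead?**

The clock times activity, which each device samples differently. That matters when rhythms are weak. Mice lacking Bmal1 in AVP neurons usually retain faint home-cage rhythms, yet most lose wheel rhythms after 10–20 days of darkness. Wheels cannot be assumed to strengthen such clocks, and the verdict can depend on the device and days scored.

**2. Does that concern apply here?**

No. All her animals remain clearly rhythmic through the fourth week on either device. Period changes in robustly rhythmic mutants generally agree across assays, so ordinary analysis is appropriate.

**3. What should she calculate?**

She should run a chi-square periodogram over the same days for each mouse and take its peak as the period. Within each cohort, she subtracts the control mean from the mutant mean and gives a confidence interval, expecting lengthening of somewhat under an hour. Findings on assay effects vary between laboratories, so she should check that her two estimates agree.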